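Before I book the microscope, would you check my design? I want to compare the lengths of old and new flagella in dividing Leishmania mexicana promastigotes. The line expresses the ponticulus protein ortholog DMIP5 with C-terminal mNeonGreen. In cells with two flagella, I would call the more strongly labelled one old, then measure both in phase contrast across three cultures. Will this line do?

Yes, it will. The trouble with C-terminal ponticulus fusions arises in procyclic Trypanosoma brucei, where tagging that end disrupts the old-flagellum enrichment of two related subunits. You are using DMIP5 in L. mexicana promastigotes, and this protein keeps its preference for mature flagella with a C-terminal tag. That preference is all your assignment needs.

Sample the three cultures in logarithmic growth, and collect phase-contrast and fluorescence images at fixed, unsaturated settings. Find cells with two flagella in phase contrast so that you do not overlook faint new ones. Subtract local background and compare fluorescence per unit length, which prevents a longer flagellum from scoring higher merely through its size. Label the brighter one old, and record ambiguous pairs separately.

Measure each flagellum from its exit from the cell body to its tip, and report this as external length. Calculate the old-minus-new difference within each cell, then summarise by culture. Book the microscope and use the line you have.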